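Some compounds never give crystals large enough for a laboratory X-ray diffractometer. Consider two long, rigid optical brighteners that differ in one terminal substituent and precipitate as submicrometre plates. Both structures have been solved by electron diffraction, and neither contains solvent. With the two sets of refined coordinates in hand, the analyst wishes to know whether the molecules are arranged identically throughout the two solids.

Most people would first run Mercury's Crystal Packing Similarity tool and accept 15 matches out of 15. With long molecules, however, all 15 can belong to one double layer, leaving its stacking untested. This holds whichever radiation supplied the coordinates. XPac alone is also insufficient, because it can find a three-dimensional construct by matching only alternate molecules.

The programs fail differently, so use both.

1. Run XPac on corresponding core atoms at default tolerances, and inspect whether the construct includes every molecule.
2. In Mercury, allow molecular differences and overlay 20 to 30 molecules, preferring 30 for such long ones. Start with tolerances of 20% and 20°.
3. View the cluster, enlarge it until it reaches beyond a double layer, and examine borderline mismatches.
4. Compare the cells in a common setting, investigating any doubled axis.

Call the crystals isostructural only if the 3-D construct omits nothing and the enlarged cluster overlays completely. Report the atoms, tolerances, dissimilarity index, number matched and root-mean-square deviation. Otherwise, describe what is shared and how the remainder differs.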